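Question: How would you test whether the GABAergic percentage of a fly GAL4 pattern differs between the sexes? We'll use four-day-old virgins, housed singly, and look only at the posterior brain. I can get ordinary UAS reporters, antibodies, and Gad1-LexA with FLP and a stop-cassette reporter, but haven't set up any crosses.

Best answer: Watch where your numerator comes from. If it is detected by a different system from the denominator, it may count things that the denominator excludes, and that surplus needn't be equal in the groups being compared. Dividing flip-out counts by parent counts could thus inflate both percentages, and unequal inflation could create or conceal a sex difference.

An intersection isn't necessarily a subset of the counted parent. It can apparently label many additional cells, and we don't know why, or whether sex matters. Use just the parent with an ordinary reporter, and stain male and female brains together for GABA. Calculate for each fly the percentage of reporter-positive cells that also stain, then compare the sexes with the fly as your unit of replication.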